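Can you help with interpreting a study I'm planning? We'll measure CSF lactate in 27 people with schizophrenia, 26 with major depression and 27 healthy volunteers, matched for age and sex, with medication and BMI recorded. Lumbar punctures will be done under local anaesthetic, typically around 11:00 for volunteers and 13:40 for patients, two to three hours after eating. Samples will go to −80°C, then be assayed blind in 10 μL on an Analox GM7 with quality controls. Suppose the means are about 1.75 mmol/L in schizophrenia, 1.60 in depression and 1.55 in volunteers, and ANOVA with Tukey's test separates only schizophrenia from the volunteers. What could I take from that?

I picture a lactate molecule leaving brain tissue and drifting down to the lumbar sac, in a pool that turns over across hours and follows blood lactate only sluggishly. Could sampling two hours and forty minutes later add 0.20 mmol/L, or about 13%? That seems large for such a damped pool, with the interval after eating matched. The depression group is also sampled at 13:40 and sits only 0.05 above the volunteers. That comparison is imprecise, but it makes timing an unlikely main explanation.

Once in the tube, the molecule is stable, and few cells are present to make more. Normal CSF has at most a handful per microlitre, so an ordinary wait before freezing should add almost nothing unless the tap is bloody. I expect the assay to reflect what was drawn.

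I also wonder about treatment, because antipsychotics and the associated weight gain can alter glucose metabolism. That could contribute to a difference this small, although it would still be a real difference in lactate. Your dose and BMI records can show whether either tracks it, but cannot fully separate illness from treatment if nearly everyone is medicated.

I would take this as evidence of modestly higher mean CSF lactate in your schizophrenia group than in volunteers, still within the usual clinical range. It is compatible with altered brain energy metabolism without establishing a mitochondrial cause. I would not call it specific to schizophrenia, since the patient groups did not separate, or conclude that lactate is unchanged in depression.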